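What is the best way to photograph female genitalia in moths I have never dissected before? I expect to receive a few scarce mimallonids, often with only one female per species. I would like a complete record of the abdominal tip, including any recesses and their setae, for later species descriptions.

Most people would extend the tip straight away for a clear view. In Micrallo minutus, however, a pouch filled with loose setae loses most of them at that step, and your species may or may not share the trait. Photograph each female retracted, before brushing or flushing. If setae are lodged there, repeat the view after handling in fluid and after slow extension, counting what drops. Try collecting any escaped setae, each side separately, to compare with those of both sexes. If slow extension reveals no pouches or lodged material, carry on normally.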